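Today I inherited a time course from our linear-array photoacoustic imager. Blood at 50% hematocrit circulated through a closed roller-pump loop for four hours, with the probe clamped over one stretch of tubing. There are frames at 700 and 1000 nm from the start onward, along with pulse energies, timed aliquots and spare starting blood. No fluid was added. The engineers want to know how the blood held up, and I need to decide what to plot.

In concentrated blood, near-infrared photoacoustic estimates of total hemoglobin follow the intact cells, falling roughly in proportion to lysis even when all the released hemoglobin stays present. So I shouldn't expect a flat trace just because the loop is closed, and detrending a decline could erase the damage I'm looking for. Saturation would tell me little, since the shared loss largely cancels in a ratio.

I'll take peak-to-peak amplitudes from one fixed region, normalize for fluence and gain, and unmix the two wavelengths into deoxyhemoglobin and oxyhemoglobin. Their sum is T, and the starting frames give T0. My plots will be lysed fraction, 1 − T/T0, and intact hematocrit, 50% × T/T0.

The relationship rests on little evidence, and this probe needs its own calibration. I'll mix spare blood with its clarified lysate to cover 0–30% lysis, image it in the same tubing, and correct the time course with that curve. Assaying the aliquots will show whether total hemoglobin really stayed constant, and replicate standards will set my detection limit.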